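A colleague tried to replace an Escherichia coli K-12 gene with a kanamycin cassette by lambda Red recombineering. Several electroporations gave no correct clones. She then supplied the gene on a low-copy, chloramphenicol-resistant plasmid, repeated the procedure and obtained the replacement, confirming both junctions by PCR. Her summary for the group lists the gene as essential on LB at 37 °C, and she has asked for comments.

A recombineering plate counts cells that recombined, recovered from electroporation and survived selection, so a mutant can be missing from it and still be capable of growth. Her plasmid may simply have helped cells through construction.

She should now try to displace it from the deleted strain. After confirming that it carries the only intact copy, she should transform in an empty plasmid with the same replicon and a spectinomycin marker. An equal amount of that plasmid carrying the gene serves as the control. She should select with spectinomycin alone on LB at 37 °C, allow for slow growth, and restreak both sets equally so the incompatible plasmids segregate. Only chloramphenicol-sensitive clones count, and candidate nulls need PCR and Southern confirmation that the gene is absent.

If verified replacements per microgram are similar, the gene is dispensable and she has her mutant. If only the control displaces the resident, her claim is well supported. Very rare nulls need sequencing for suppressors, while failure of both plasmids calls for regulated depletion. Until then, "essential" should come out of the summary.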